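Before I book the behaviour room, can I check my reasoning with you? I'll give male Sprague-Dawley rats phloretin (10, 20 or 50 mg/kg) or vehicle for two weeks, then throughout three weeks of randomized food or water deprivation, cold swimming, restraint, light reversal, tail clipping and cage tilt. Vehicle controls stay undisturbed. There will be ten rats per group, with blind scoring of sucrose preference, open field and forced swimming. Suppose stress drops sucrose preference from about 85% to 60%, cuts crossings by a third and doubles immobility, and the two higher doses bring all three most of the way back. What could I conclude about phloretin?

On its face, that pattern says phloretin at 20 and 50 mg/kg protects against the depression-like effects of chronic stress. What gives me pause is that two of your three readouts depend on movement. Rats worn down by deprivation, restraint and cold swims might cross fewer squares and float more, and a compound that preserved strength or acted as a stimulant might reverse both without touching anything like mood.

For that to be the whole explanation, though, it would also have to account for the sucrose result. Preference is the share of total drinking taken from one of two equally reachable bottles. A weak or clumsy rat might drink less overall, but it needs no more strength to choose sucrose than water. A drop from 85% to 60% is most of the way to indifference, and better motor ability would not bring that choice back. Nor does anything in your scenario suggest overstimulation, since crossings return towards control levels without overshooting. Movement could contribute something to the swim and open field effects, but it cannot explain all three measures recovering together at two doses.

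So the straightforward reading holds. You could conclude that phloretin at 20 and 50 mg/kg largely prevents stress-induced anhedonia-like and other depression-like behaviour in male rats, with sucrose preference as the strongest evidence. I say prevents because dosing begins before the stress. Go ahead and book the room.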